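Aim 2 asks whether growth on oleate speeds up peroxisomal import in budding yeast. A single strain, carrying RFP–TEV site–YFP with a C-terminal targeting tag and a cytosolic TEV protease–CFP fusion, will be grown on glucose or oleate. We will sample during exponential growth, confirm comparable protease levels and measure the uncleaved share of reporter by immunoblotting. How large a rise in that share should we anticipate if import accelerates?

Review. This aim equates having reached safety with remaining undamaged. The two come apart whenever the damaging agent can be shipped in with its target. More transport then moves some of the damage indoors, and total damage responds only weakly to the rate being studied.

Because peroxisomes take up folded proteins and their associates, the protease probably accompanies the reporter and cleaves it within. In glucose, large differences in import can leave the bands looking the same, and I would suspect this on oleate too. The rise could be slight or absent, and the authors might reject a correct hypothesis.

I recommend measuring where the RFP settles, since only molecules imported before cleavage bring it inside. The authors should image living cells, delineate peroxisomes with YFP, and obtain B as peroxisomal over cytosolic RFP brightness, each corrected for background. The imported fraction is then Bv/(Bv + 1 − v), with v the proportion of cell volume that is peroxisomal.

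The volume term is essential here, because oleate makes peroxisomes larger and more numerous. The glucose value of about 0.0085 would understate import on oleate. They should determine v in each medium, multiplying mean peroxisome volume by number per unit cell volume, and test the hypothesis on the resulting fractions.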